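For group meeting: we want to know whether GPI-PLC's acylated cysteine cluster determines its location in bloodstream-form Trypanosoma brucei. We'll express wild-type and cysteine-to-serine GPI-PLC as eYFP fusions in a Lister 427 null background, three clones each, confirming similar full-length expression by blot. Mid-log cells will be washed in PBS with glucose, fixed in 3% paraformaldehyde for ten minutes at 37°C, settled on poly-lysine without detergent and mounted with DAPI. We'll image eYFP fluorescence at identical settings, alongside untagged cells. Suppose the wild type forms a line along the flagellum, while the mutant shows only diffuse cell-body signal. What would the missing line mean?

We should first ask whether we could lose the line just by having too little intact protein. An unacylated mutant might turn over faster, or be clipped to release eYFP that fills the cell body. Our blots showing similar full-length expression argue against both, and three clones make an odd integrant unlikely. Untagged cells tell us whether the diffuse signal exceeds autofluorescence, and the null background leaves no native enzyme to compete for flagellar sites.

Next we should consider what happens between the flask and the slide. Bloodstream forms deteriorate quickly without fuel, and damaged cells unleash GPI-PLC on their VSG coat, so its distribution could change during handling. But we are washing mid-log cells with glucose and fixing them before they meet the poly-lysine. The wild type keeping its line through those same steps is good evidence that the flagellar membrane survives.

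Could the mutant alone move or wash away while the fixative works? A protein without its lipid anchors would be easier to extract, which would worry us if we were permeabilising. We use no detergent or solvent, though, and warm fixation avoids chilling the membranes. Crosslinking takes time, so a fleeting association might be underrepresented, but that would still mean the mutant is held less securely than the wild type. And because we read eYFP directly, the line cannot be hidden by an antibody failing to get past the coat.

That leaves how far the conclusion reaches. Changing cysteine to serine removes both the thiols and their acyl chains, and a protein that never settles on a membrane may never get the chance to be sorted. We therefore wouldn't call the cluster a sufficient flagellar address, or claim that no mutant molecules enter the flagellum.

We would read the missing line as real mislocalisation: GPI-PLC needs its cysteine cluster to concentrate along the flagellum. We can be fairly confident of that, and can run the experiment as designed.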